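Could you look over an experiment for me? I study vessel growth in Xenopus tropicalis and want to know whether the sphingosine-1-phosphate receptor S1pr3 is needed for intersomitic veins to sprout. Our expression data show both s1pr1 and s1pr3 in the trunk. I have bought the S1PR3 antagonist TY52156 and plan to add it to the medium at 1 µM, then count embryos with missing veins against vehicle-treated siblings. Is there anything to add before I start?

Counts like yours arise when a drug crosses into the embryo and blocks whichever native receptors it can. Its mammalian label guarantees neither uptake nor target. In zebrafish, TY52156 at 100 µM in the water acts selectively on S1pr1. At 50 µM, the S1PR1/S1PR3 antagonist VPC23019 appears to block four subtypes, and the S1PR2 antagonist JTE013 does not rescue S1pr2 overexpression. Those assignments are thinly supported and cannot be carried over to frogs, so establish your own.

1. Check which other S1P receptors the trunk expresses.
2. Inject mRNA for each frog receptor separately into fertilized eggs, titrating to a reproducible defect. A receptor with no scorable defect cannot be assessed this way.
3. Treat every group with each candidate antagonist or vehicle while the defect develops, including receptors the drug supposedly spares. Test tolerated doses well above 1 µM too.
4. Compare the fractions affected, and accept a drug and dose only if they rescue the S1pr3 group alone.
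5. Run the vein experiment with that treatment, and confirm the result by transient CRISPR knockout.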